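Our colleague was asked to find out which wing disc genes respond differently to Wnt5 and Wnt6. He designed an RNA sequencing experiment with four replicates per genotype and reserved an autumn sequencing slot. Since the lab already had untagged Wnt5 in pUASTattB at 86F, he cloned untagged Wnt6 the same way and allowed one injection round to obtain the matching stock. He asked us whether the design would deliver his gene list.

The greatest risk is that there will be no Wnt6 stock to dissect. This construct can be lethal with no driver present, probably because background hsp70 activity supplies enough ligand to disrupt development. He could spend the summer on larger, cooler or more dilute injections and still lack a founder.

He should transfer Wnt6 now to an attB UAS backbone carrying a gypsy insulator on either side of the cassette. He must also remake Wnt5 and a neutral control in it, all at ZH-86Fb. Insulators can shift induced expression, so reusing the old stock would confound ligand with vector in his gene list.

The precaution is not widely tested, and the problem is not universal: some groups obtain untagged Wg lines in pUASTattB while others cannot. His first few hundred embryos per construct should serve as his own check. If Wnt6 loses more larvae or pupae than the control, he should revise the construct again. Sequencing should wait until the lines look normal without a driver and respond to Gal4.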